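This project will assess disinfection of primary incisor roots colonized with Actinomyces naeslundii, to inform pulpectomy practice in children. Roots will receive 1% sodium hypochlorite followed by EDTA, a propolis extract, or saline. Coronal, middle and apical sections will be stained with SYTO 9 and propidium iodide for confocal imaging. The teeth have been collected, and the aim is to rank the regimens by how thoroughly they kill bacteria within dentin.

A ranking by red/total fluorescence could wrongly favor hypochlorite. Particularly when paired with EDTA, it can make the dentin itself stain red in a fading gradient that resembles bacterial death.

**Preparation.** No root will contact hypochlorite before its assigned treatment. We will use saline instrumentation, minimal sonically activated 17% EDTA, and ultrapure water.

**Validation.** This artifact has little independent support, so each arm will include uninfected roots treated and imaged identically. Untreated infected and uninfected roots will provide baselines. Scoring will exclude intertubular staining and tubule-wall rings, and must detect virtually no killing in uninfected specimens. Failing that, fluorescence will be declared confounded and culture will determine the ranking.

**Outcomes.** Eradication area will equal the outlined dead-bacteria zone minus the lumen. Survival will be the proportion of evaluable sectors, from 16 equal divisions, retaining green bacteria where the irrigant reached.

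**Models.** Treatment, root level and sclerosis grade will be fixed effects, with a random intercept for tooth. Skewed areas will be log-transformed, and sector counts modeled as beta-binomial. Both outcomes will be compared within root levels and reported together as exploratory.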